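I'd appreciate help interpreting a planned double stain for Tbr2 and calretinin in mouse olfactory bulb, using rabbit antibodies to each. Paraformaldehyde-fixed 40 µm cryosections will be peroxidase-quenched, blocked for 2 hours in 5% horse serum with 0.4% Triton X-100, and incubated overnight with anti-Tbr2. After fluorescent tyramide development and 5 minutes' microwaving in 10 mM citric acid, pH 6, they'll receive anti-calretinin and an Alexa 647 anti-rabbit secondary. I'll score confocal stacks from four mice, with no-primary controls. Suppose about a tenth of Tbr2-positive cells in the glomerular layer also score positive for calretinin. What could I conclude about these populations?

If I imagine this overlap proving false despite clean controls, I arrive first at the microwave step. Any rabbit anti-Tbr2 that survives heating could bind the Alexa 647 secondary and look like calretinin. Sections without primary antibodies cannot reveal that, because they contain no rabbit IgG to carry over.

How likely is it here? Hot citrate generally removes or denatures bound antibody while leaving covalently deposited tyramide, although five minutes in a 40 µm section may not be perfect. Substantial carry-over should put a nuclear 647 signal into most Tbr2 cells, yet nine in ten are negative. To explain the result, residue would have to be detectable only in the brightest nuclei or in poorly heated regions. I can check that in the stacks: carry-over would copy the nuclear Tbr2 pattern and track its intensity, whereas calretinin, although it can enter nuclei, also fills the cytoplasm and processes. A section taken through the whole procedure with only anti-calretinin omitted would test this directly, and I would expect it to be essentially blank.

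I also wonder about tightly packed glomerular layer cells, where a calretinin-positive soma could overlie a Tbr2-positive nucleus. That could mislead in a projection, but individual confocal planes should resolve whether the cytoplasm surrounds that same nucleus. I doubt it would account for a tenth of the cells.

I would therefore read the result as two largely distinct populations with a small, real overlap, provided the double-positive cells show cytoplasmic calretinin. Since Tbr2 marks the glutamatergic lineage here, calretinin should not be treated as an exclusive marker of GABAergic periglomerular cells. The result does not tell me what fraction of calretinin cells express Tbr2, and establishing the double-positive cells' transmitter would require a marker such as vGluT or GAD.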